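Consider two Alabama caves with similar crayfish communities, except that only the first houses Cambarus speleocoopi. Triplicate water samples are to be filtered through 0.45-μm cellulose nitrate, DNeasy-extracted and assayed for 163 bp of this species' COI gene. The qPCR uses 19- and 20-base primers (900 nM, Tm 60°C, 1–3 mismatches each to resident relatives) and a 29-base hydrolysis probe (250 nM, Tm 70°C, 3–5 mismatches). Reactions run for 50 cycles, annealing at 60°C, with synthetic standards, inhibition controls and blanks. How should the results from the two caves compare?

Your signal starts as cells, faeces and moult fragments shed by all the resident crayfish. Some settles, decays or washes downstream, although cool, dark water favours DNA survival. The filter passes some dissolved DNA but retains cellular material, extraction loses a further share, and only part of the eluate enters each well. These losses could produce negative wells if the animals are sparse, but a short, multicopy mitochondrial target tolerates them reasonably well, and your inhibition controls cover suppression in the reaction. None of these losses can create a signal in the second cave.

The relatives' DNA follows the same route, so the main question is whether it could be counted as target. One to three mismatches per primer may allow some amplification over 50 cycles, especially if they lie away from the 3′ ends. That product only fluoresces, however, if the probe binds and is cleaved. At roughly 3–5°C per mismatch, three to five mismatches should use up most or all of the probe's 10°C margin. A false positive therefore requires both mismatched priming and substantial cleavage of a poorly bound probe, which is unlikely at environmental concentrations. Undetected product could compete for reagents, but it would need a large starting excess to overtake the perfectly matched target.

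I would expect the first cave to give positive samples, probably at late cycles and not in every well, and the second to give no detection despite its related crayfishes. Sequencing a few positive products would confirm their identity.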